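When does a blank mean that nothing is there? I have been reading about protein assemblies that survive the detergent in a Western blot. They can carry a phosphate that its antibody misses until the subunits are separated, presumably because leftover structure shields it.

Then there is ADAM10, a surface enzyme. One antibody barely stains it on dying T cells, even while its activity climbs. A newly exposed lipid probably draws the binding site against the membrane. Each antibody reports only what it can reach.

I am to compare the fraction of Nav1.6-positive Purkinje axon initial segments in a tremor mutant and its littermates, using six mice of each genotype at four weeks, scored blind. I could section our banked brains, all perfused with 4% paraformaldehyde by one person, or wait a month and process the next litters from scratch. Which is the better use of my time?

The bank would have me judging presence by one binding site in crosslinked material, where a covered target scores as a missing one. Fixation probably does to the channel what the assembly and the membrane do in my reading. Identical handling won't guarantee equal undercounts, so I could report a false loss.

I'll wait. I can't dissociate a section as I would a blot sample, but a paraformaldehyde Nav1.6 deficit can vanish when glyoxal is paired with a better antibody. Even a claim of reduced levels would need that restaining anyway. I'll perfuse and postfix overnight with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and choose an antibody that labels almost every control segment. Because ankyrin-G clutters the granule layer, I'll locate segments by their surrounding Kv1.2-positive pinceaux.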